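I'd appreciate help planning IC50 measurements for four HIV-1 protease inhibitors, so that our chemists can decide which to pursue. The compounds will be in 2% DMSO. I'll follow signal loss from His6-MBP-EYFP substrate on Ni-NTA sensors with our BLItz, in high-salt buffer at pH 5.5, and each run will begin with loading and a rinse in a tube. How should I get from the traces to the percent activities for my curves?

Take your zero from matched controls. Signal falls during the first tube rinse but stops falling in a following drop wash, so subtracting that rinse would exaggerate inhibition.

Wash each loaded sensor for 60 seconds in a 250 µL tube, then for 30 seconds in a 4 µL buffer drop. Add a wash with 2% DMSO, and react in a 4 µL drop. Confirm that identically treated buffer and fully inhibited controls stay nearly flat. Then calculate activity from the reaction slopes as 100 × (sample − fully inhibited)/(uninhibited − fully inhibited), and fit your curves.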